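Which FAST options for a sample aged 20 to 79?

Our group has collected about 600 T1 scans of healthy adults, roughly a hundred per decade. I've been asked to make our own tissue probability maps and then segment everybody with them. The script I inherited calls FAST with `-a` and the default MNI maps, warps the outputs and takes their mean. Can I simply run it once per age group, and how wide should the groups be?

Decades are fine, but remove `-a` from that first call. Merely initializing from MNI can tilt FAST toward white matter and away from gray. Taking a mean reduces random errors while keeping those the scans have in common, so rebuild any maps that script produced.

Start with prior-free, native-space segmentations of the bias-corrected, extracted brains, checking for problems such as lesions called gray matter. Make each decade's template from scans scaled to the same gray matter intensity and rigidly aligned to MNI. Refine their average through progressively finer nonlinear registrations until successive versions stop changing appreciably. Transform the partial volume maps accordingly and take one mean per tissue.

After registering the appropriate template to each person, run:

`fast -a template_to_subject.mat -A csf_prior gm_prior wm_prior -P subject_brain`

Keep `-P`, since it makes your priors count beyond initialization.

Expect better gray matter labels than with no priors, though white matter may not improve. Direct evidence is sparse in older adults, so hand-label some held-out scans and compare each tissue's Dice overlap with prior-free and MNI-seeded results.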